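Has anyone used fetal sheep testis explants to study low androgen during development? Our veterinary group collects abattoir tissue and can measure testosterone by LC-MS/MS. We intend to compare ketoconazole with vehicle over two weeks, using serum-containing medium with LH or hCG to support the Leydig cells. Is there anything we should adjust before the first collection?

I would move the gonadotropin into its own control group. In human fetal explants, hCG can mask the testosterone drop caused by ketoconazole, perhaps because extra stimulation makes up for partly inhibited enzymes. LH uses the same receptor. Human tissue needs neither to reveal inhibition over 14 days, even in the second trimester.

The masking evidence is slight, other labs' results are mixed, and sheep may differ, so start with a pilot:

1. Cut 1 mm³ fragments and place them in 40 µL hanging drops without added gonadotropin.
2. From each fetus, assign some to 0.1% DMSO and some to 1 µM ketoconazole in matching solvent.
3. Run a separate pair of groups with 1 IU/mL hCG to test both responsiveness and masking.
4. Harvest and replace the medium every two days, pooling by fragment for 14 days.
5. Express suppression as 100 × (1 − drug/mean matching vehicle) within each fetus.

If unstimulated testosterone is measurable and falls with treatment, adopt that medium. Should sheep tissue need hCG, use it only where suppression remains clear.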